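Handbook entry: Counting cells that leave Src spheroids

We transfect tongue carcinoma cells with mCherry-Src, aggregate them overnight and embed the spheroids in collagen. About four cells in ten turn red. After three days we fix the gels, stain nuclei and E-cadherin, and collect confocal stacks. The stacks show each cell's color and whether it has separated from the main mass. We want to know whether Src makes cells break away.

Most people first compare red cells with the unlabeled cells beside them. That can give the opposite of the right answer. Both groups share junctions, matrix and medium, and if red cells mainly dislodge their neighbors, Src will seem to hold cells in place while actually increasing escape.

1. Make separate mCherry-only spheroids of matching size and transfection efficiency. This step matters most, because it supplies cells that have never been near the Src construct.
2. Record every cell as red or unlabeled, and as interior, edge or detached. Counting only red cells could miss most of the response.
3. Calculate D, detached cells divided by cells counted, for the whole population and each color class. Fractions allow for unequal group sizes.
4. Subtract the corresponding mCherry-only value from each Src value. All minus all gives the overall effect, unlabeled minus unlabeled gives the neighbor effect, and red minus red gives the effect in expressing cells, including their neighbors' influence. Subtraction works even when no control cells detach.
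5. Repeat these subtractions for junctional E-cadherin, using identical imaging settings and matching positions, since edge and interior cells can differ. Never normalize to adjacent unlabeled cells, whose staining may have fallen.
6. Stain for vimentin and N-cadherin too, because partly mesenchymal cells can keep E-cadherin.
7. Work out the differences for each independent transfection, which is the true replicate. Let their spread in a pilot set the number of repeats.
8. Report the overall effect first, since it answers the question, and then say which cells carry it.

Evidence for such neighbor effects is largely qualitative, and an unlabeled cell may have lost its plasmid or express it faintly. To check, mix separately marked, never-transfected cells with each kind of transfectant and score the marked cells. Until then, write "consistent with an effect on neighbors."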